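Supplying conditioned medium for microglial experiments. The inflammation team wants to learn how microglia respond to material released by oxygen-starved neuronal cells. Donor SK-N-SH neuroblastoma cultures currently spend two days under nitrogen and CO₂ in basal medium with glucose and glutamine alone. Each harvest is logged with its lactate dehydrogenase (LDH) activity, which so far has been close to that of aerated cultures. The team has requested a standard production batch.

Establish that the donor cells are injured before scaling up. Basal medium lacks serum, and its absence can spare hypoxic neuroblastoma cells, seemingly by cutting the energy used to build proteins. The current harvests may therefore contain little material from damaged cells.

1. Test serum-free and complete medium under both atmospheres, harvesting daily for three days. Only one line underpins this advice, and some non-neuronal tumour lines show the reverse response.
2. Unless that test argues otherwise, produce the batch from growing, unstarved cells in 10% fetal calf serum, which keeps ATP demand high. Pregas the medium for about 15 hours with 95% N₂/5% CO₂.
3. Harvest when release clearly exceeds the aerated control. Use 100 × (sample − blank)/(maximum − blank), with matching cell-free blanks and Triton-lysed wells, so that serum LDH is not counted as damage.
4. Treat separate wells with 5 µg/mL cycloheximide, expecting protection if translation drives the injury. Keep their medium out of the batch.
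5. Match serum across all microglial treatments and controls, because microglia respond to serum itself.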